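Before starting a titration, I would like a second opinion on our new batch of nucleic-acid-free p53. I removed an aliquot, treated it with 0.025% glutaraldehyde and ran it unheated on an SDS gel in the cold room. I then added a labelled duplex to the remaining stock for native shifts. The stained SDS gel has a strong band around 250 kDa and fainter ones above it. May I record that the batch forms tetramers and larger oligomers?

A short duplex that is bound to p53 during mild glutaraldehyde fixation can travel with it through a cold SDS gel, so ladders from binding mixtures may contain DNA. You withdrew your aliquot before adding the duplex, however, so these bands contain only protein and need no dye scan.

Compare the stained lane with markers and an unfixed sample as usual. Record the main band as consistent with a tetramer and the upper bands as larger crosslinked oligomers, treating the masses as approximate. Then proceed with your native titration.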